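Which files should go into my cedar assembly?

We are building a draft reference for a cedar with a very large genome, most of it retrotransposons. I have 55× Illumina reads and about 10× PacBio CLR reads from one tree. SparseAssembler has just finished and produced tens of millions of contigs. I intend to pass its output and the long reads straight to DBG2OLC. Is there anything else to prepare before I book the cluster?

Most people pass along every contig to avoid losing sequence, but that can produce a shorter, more broken assembly. DBG2OLC uses contigs as anchors to find overlaps between long reads. Collapsed repeats connect unrelated reads, shallow contigs are often errors, and tiny ones offer few useful k-mers.

Plot each contig's depth against its length first. The long contigs will cluster in a single-copy band. Take its centre from the plot, since it will probably lie well below 55×. Keep contigs longer than about 300 bp with roughly 0.5 to 1.5 times that depth. If your tree is heterozygous, also try a lower floor, because half-depth contigs may be real.

Do not be alarmed if most contigs and over a third of their bases disappear. The long reads can still supply that sequence.

Assemble with reads of at least 1 kb, starting from `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Evidence for the gain is limited, so repeat with all contigs and `LD 0`, then compare N50, total length, BUSCO recovery and short-read mapping.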